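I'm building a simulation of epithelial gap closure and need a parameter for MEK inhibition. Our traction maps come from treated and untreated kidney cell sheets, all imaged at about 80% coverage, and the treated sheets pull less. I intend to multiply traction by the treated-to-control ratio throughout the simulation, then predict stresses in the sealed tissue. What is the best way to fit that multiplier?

Measure sealed sheets before fitting it. Untreated traction can drop almost threefold on sealing while MEK-inhibited traction holds steady, so your multiplier could go from below one to above one.

Image both groups at 80% and 100% coverage side by side, with equal culture time and exposure, in at least three independent experiments. Compare ln(treated/control) between states, and plot absolute tractions to identify which group shifts. If the ratio changes, give each group its own traction-versus-coverage curve, adding intermediate coverages. This behavior is only narrowly documented, so fit your own measurements.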